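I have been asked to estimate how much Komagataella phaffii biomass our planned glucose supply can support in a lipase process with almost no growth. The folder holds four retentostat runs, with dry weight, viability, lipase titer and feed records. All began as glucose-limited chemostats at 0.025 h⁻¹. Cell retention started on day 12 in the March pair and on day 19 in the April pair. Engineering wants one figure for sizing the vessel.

A pooled fit could overstate glucose demand per gram of cells and understate the biomass that a promptly switched process would support. Dilution rate times hours gives 7.2 volume changes for March and 11.4 for April. Both satisfy the five-volume rule, but that only describes medium washout. In this yeast, roughly an extra week of slow chemostat growth can nearly double later maintenance and reduce viability.

I will fit each biomass curve using qS = μ/YXS + mS + qP/YPS. Here qS and qP are uptake and production per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum yields. I must account for death, since the filter retains dead cells.

With negligible death and production, the viable plateau is perfusion rate times feed glucose divided by mS. Doubling maintenance would therefore halve my answer.

Engineering will get the March estimate, tied to a day 12 switch, with April reported separately. Evidence for this effect is narrow, so I will request replicates of both schedules before we allow longer holds.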